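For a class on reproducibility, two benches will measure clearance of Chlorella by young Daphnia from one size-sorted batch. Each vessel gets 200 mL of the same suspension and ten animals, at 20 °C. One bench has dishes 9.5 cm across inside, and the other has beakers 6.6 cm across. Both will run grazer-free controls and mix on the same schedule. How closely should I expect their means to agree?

Algal growth during the session is what most instructors would fret about, but your controls account for that. Less obvious is that supposed replicates give moving animals differently proportioned spaces. When the quantity measured is the product of behaviour, the container can act as a treatment, and a blank with no animals cannot register its effect.

Your dishes will hold water about 2.8 cm deep, for a depth-to-diameter ratio of 0.3. In the beakers it will be about 5.8 cm, for a ratio of 0.9. In the taller shape, expect Daphnia to rest about twice as long and average a little under two-thirds of the speed. The probable explanation is that they spend longer swimming against gravity, and with slower travel they probably encounter fewer cells. The beaker bench should therefore report lower clearance, and the students may put a real biological difference down to careless counting.

At equal volume, taller and narrower water reduces grazing itself, even when oxygen and control algal densities match. Don't adjust the results by the drop in speed, which is not a clearance correction. To demonstrate agreement, give both benches the same diameter and fill. If you must use both types, split each type evenly between the benches, aim for six grazed vessels and six controls per shape, and compare benches only within a shape.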